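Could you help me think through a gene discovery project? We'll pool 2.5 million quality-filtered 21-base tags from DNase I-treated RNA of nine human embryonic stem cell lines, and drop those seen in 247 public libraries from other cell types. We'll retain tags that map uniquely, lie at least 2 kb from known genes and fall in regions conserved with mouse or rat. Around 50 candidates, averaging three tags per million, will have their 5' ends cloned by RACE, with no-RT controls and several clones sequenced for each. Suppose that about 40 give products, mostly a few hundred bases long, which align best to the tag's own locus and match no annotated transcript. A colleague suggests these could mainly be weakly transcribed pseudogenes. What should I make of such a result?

A RACE product reports a template that carries the primer site and depends on reverse transcription. If these loci were silent, the likely outcome would be failed reactions, products in the no-RT controls, or misprimed sequences from abundant transcripts elsewhere. Three tags per million means only seven or eight observations, but recovering hundreds of adjoining bases from the predicted locus is independent evidence. DNase treatment and clean controls would make genomic DNA an unlikely source.

Pseudogenes could pass some of the filters. A retrocopy can lie far from known genes, acquire a unique tag through mutation, and appear conserved because it aligns to its rodent parent gene. Aligning best to its own locus would not exclude it either. However, unique mapping removes many young copies, and a copy retaining even 80 to 90 percent identity over a few hundred bases would ordinarily give an obvious match to its parent's mRNA. For the colleague to be right, more than 20 of the 40 would have to be decayed beyond recognition or sequenced only through unrelated flanking regions. That is plausible for a few, but unlikely for most, provided that "no match" reflects a sequence search as well as a comparison of coordinates.

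Mouse feeder RNA, if present, could also supply conserved tags absent from other human libraries. Its longer RACE sequences would show mouse-specific differences, however, so essentially exact matches to the human loci would dispose of this possibility.

The result is best read as evidence for about 40 previously unannotated, low-abundance transcripts, with pseudogenes probably a minority. A translated search against known proteins, with inspection of each locus for retrocopy features, would identify most exceptions. These partial sequences would not yet establish 40 complete or functional genes, and absence at such low counts from other libraries only suggests stem cell specificity.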